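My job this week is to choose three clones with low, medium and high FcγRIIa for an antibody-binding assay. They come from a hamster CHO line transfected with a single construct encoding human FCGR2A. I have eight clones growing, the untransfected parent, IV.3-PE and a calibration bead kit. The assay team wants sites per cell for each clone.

Saturating IV.3 overcounts when human FcγRIIb is also present, and that calls for pre-blocking with aglycosylated 2B6. These hamster cells received only FcγRIIa, so I can stain as usual without 2B6. I will saturate cells and beads at the same IV.3 concentration, fit log capacity against log fluorescence, and subtract the converted background to get antibody-binding sites. Reports of IV.3's selectivity are mixed, so I will confirm that the parent line stays at background. Then I can rank the clones directly.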